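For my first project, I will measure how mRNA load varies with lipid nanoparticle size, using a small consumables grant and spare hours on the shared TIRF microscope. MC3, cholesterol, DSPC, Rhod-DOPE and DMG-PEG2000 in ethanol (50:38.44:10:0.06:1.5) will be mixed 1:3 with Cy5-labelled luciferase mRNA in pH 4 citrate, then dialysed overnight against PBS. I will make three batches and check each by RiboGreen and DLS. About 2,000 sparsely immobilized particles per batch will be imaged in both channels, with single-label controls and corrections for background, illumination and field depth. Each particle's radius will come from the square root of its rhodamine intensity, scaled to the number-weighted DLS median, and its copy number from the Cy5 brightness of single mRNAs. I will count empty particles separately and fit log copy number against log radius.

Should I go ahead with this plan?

My main concern is where the Rhod-DOPE ends up. Taking the square root of intensity assumes that it stays at the surface, but MC3 particles have a lipid-filled interior, and some dye could be trapped there alongside the mRNA. If brightness follows volume, your calculated radius grows as the true radius to the power 1.5. Loading proportional to volume would then give a slope of two instead of three, convincingly mimicking surface loading. I cannot tell how the dye will partition, and scaling to the DLS median only shifts the intercept. All three batches would share the error.

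The rhodamine's excitation energy can also pass to nearby Cy5, making loaded particles look smaller than empty ones of equal size. The effect may be modest, but single-label controls cannot reveal it because it requires both dyes in one particle.

I am less worried about unencapsulated mRNA. It will survive dialysis, but RiboGreen measures it, and its spots will lack rhodamine. Loss of Rhod-DOPE into the dialysis buffer should be small given its two long tails, and self-quenching is unlikely at 0.06 percent.

Go ahead with one batch, and calibrate the size scale before making the others. Track a few hundred particles diffusing in a thin, passivated chamber under oblique illumination, and plot their in-focus rhodamine brightness against diffusion-derived radius, keeping only long tracks. Use that measured relationship in place of the square root. In a few immobilized fields, also bleach Cy5 and remeasure rhodamine, correcting both the calibration and the main data for any recovery. If tracking proves too noisy, report load against lipid fluorescence and leave surface versus volume scaling open.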